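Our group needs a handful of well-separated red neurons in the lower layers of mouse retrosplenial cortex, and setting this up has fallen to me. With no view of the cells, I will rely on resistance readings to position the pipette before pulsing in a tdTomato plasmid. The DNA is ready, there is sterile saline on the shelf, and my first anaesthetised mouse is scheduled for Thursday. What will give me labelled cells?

That saline can stay on the shelf. It would let me find cells normally, yet probably label none. I'll carry the DNA in internal solution instead: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). An 8–10% resistance increase is my signal to stop, and quiet cells must spike to injected current before I electroporate them. Since this preference has not been widely tested, I'll look for red neurons in my first two brains before continuing.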